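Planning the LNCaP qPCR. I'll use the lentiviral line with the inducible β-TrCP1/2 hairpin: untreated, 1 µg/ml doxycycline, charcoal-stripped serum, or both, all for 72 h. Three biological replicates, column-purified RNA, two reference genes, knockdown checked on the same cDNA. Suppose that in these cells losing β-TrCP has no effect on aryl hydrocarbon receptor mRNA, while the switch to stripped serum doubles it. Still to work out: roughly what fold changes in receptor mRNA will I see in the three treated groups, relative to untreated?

Doxycycline and knockdown always arrive together here, and this receptor senses foreign chemicals, so could the inducer itself move the readout? It is unlikely to. The dose is only about 2 µM, routine for induction, and doxycycline is not a recognised strong agonist. Besides, agonists chiefly raise targets such as CYP1A1, with much less effect on the receptor's own mRNA, which is what I'm measuring.

Relative to untreated, I expect about 1-fold with doxycycline, 2-fold with stripped serum and 2-fold with both. The doubling will appear as a normalised Ct about one cycle lower, and β-TrCP1/2 transcripts should fall in both doxycycline groups.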